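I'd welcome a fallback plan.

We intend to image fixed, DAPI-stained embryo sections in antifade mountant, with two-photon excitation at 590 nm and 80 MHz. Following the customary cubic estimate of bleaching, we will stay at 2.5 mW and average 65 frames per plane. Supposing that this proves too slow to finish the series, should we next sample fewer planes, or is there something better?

Before discarding planes, notice that your limit was set by experience with different material. An estimate like that reproduces the old material's rates whether or not they apply. People modelling sparse vascular lesions in newborn mice get far too many when they borrow doses from gene delivery, which is designed to reach many cells.

You have borrowed other dyes' sensitivity to power. It makes brighter illumination look too costly, so you would sacrifice depth sampling needlessly.

Fixed DAPI at your wavelength has a bleaching exponent above 1 but not beyond 2, although the data are few and the reason is unknown. Signal rises with an exponent of about 1.7. Three times the power should give 3–9 times the fading rate, not 27, and comparable bleaching per finished plane.

Try 7.5 mW with about ten frames, adding a few if saturation lowers the count. Compare it with your original setting on fresh fields, and switch if signal loss and nuclear detail are acceptable at equal counts.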